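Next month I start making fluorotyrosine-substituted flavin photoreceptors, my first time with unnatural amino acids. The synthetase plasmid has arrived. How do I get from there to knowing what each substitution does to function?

Establish incorporation in a reporter first, then make each protein, verify it by mass spectrometry and compare its photochemistry and output with wild type. I'm assuming amber suppression in E. coli.

1. Check which fluorotyrosines your synthetase accepts, that the plasmid carries its tRNA, and that its origin and marker are compatible with your expression vector. Order the amino acids now, since some may need making with tyrosine phenol lyase.

2. Put TAG at the target position, end the gene with TAA and use a C-terminal affinity tag to select full-length protein. Make the phenylalanine mutant too, to show what losing the hydroxyl does.

3. Test an amber GFP reporter, then your protein, with and without about 1 mM fluorotyrosine. Expression should depend strongly on the amino acid, although some synthetases accept tyrosine in its absence.

4. Scale up to a litre. Add the analogue about 30 minutes before inducing at an OD600 near 0.6, induce the synthetase if required, and express overnight at 18 to 20 °C. Expect reduced yields and purify in dim light.

5. Confirm incorporation by intact mass, looking for 18 Da per fluorine, and use a digest to confirm the site. Aim for at least 95%, since contaminating wild type can masquerade as residual activity.

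6. Check flavin loading by absorbance, folding by CD and oligomeric state by gel filtration.

7. Measure dark and lit spectra, recovery rates and light versus dark activity or binding, using two or three preparations at fixed temperature and pH. Add ultrafast spectroscopy if you need to locate the affected step. Assay every variant under continuous light, since a BLUF protein that looks stalled in ultrafast spectra and gives weak difference FTIR may still work. A low yield per flash could build up the lit state under steady light, so look for even a small flavin red shift. Protein already active in darkness could cancel out of difference spectra, so compare dark activity with wild type.

Fluorination changes both pKa and redox potential, so compare several analogues at one site and plot your results against each property. The pKa falls from about 10 for tyrosine to about 6.4 for 2,3,5-trifluorotyrosine, so repeat key measurements at a second pH.

If suppression yields are poor, global 3-fluorotyrosine labelling in a tyrosine auxotroph is a useful fallback, although it substitutes every tyrosine.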